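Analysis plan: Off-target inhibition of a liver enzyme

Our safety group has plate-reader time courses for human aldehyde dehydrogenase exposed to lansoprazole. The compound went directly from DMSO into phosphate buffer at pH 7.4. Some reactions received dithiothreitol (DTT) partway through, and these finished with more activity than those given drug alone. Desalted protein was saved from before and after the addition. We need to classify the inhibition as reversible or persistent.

Such curves can arise with no reactivation, because DTT quenches remaining drug while the comparison reaction keeps declining. Without acid activation, omeprazole-type compounds can leave cysteine adducts that DTT cannot cleave, tentatively identified as benzimidazole C2 thioethers.

Recovery will therefore be calculated within each reaction, as activity after DTT minus activity immediately before it, corrected for dilution. The saved protein will undergo Ellman's assay in SDS. Gains in both activity and thiols per monomer will indicate a disulfide, while no gain in either will suggest a persistent adduct. Evidence across proteins is thin, so these measurements will decide the classification.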